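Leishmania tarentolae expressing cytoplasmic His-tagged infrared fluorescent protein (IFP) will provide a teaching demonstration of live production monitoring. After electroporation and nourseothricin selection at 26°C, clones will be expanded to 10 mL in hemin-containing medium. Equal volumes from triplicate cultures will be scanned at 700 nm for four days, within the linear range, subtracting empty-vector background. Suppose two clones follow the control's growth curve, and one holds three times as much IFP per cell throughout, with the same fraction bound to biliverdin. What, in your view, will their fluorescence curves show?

Let's start with what fluorescence monitoring was built on: GFP-like proteins in fairly clear microbial suspensions. It assumes that a steady share of the protein fluoresces and that light gets in and out. IFP needs biliverdin, but we're given the same bound fraction in both clones, so that cancels in the comparison.

Could our darker, hemin-containing medium distort things? Hemin absorbs mainly near 400 nm and only weakly at 700 nm. We're also in the linear range, and equal cell densities give equal scattering. Swimming hardly matters when we sum a whole well.

Could accumulating IFP harm the cells? To shrink the gap, it would have to reduce cell numbers or IFP per cell in the stronger clone. Both clones track the control's growth, and the threefold difference holds throughout, so toxicity isn't affecting this comparison.

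We can therefore multiply cell number by IFP per cell by bound fraction. We expect two curves of the same shape, rising with growth and flattening as production levels off, with one about three times the other after background subtraction. On a log axis they'll run parallel, though the earliest points may be noisy near background.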